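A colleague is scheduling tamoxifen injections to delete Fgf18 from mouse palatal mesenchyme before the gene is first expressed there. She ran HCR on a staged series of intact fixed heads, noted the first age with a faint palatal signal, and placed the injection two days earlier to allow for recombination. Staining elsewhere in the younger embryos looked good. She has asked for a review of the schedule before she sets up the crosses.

The schedule rests on an onset date that may be late. Weak early transcripts in compact facial mesenchyme can escape detection in fixed whole mounts. If that happened here, Fgf18 could act before deletion is complete, and a mild phenotype would be misread as showing no early role. Good staining elsewhere does not establish sensitivity in the palate, and repeating the stain with more probe would not establish it either.

She should first redetermine onset with HCR on fresh-frozen sections, covering the ages she scored as blank.

To do so, she should dissect rapidly in cold, RNase-free PBS, stage each embryo by its anatomy, and freeze the unfixed head in OCT on dry ice for storage at −80°C. She should cut the whole palatal region serially at 12–20 µm onto charged slides. Only then is the tissue fixed, in cold 4% paraformaldehyde for roughly 15 minutes. Five-minute baths of 50%, 70% and twice 100% ethanol follow, then a PBS rinse, with no protease on the first attempt. After 10–30 minutes of prehybridization at 37°C, she can apply probes for Fgf18 and a mesenchymal marker at 4–16 nM and complete the HCR.

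The best concentration is the one that separates signal from background most clearly in the youngest positive palate. Fgf18 needs a low-autofluorescence channel and unchanged confocal settings. A positive call requires signal above no-probe slides in consecutive sections from several embryos.

She should step back in age until sections show nothing, record the earliest detection and its preparation, and time tamoxifen so that recombination finishes by the last negative stage. If every age is positive, she knows only that onset is at or before the youngest.

The evidence for this problem is limited and does not tell us the size of any palatal delay. She should measure it from her two series instead of subtracting a guessed interval.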